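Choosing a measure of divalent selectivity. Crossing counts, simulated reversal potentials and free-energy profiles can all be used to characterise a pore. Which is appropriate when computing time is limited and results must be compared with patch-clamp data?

With limited computing time, I would use crossing counts in mixed salt under an applied field, and compare trends with experiment across constructs or conditions. One set of runs gives conductance, ion preference and mechanism. However, a count ratio is a flux ratio at one voltage, so its closest experimental counterpart is fractional calcium current, and it should not be reported as a reversal-derived permeability ratio.

A reasonable start is three to five runs of 0.5 to 1 µs, with 150 mM of each cation at about 100 mV or less. Higher voltages give more events, but in pores that select by calcium blocking sodium, the simulated preference can largely vanish by 200 mV. The threshold depends on the channel and force field, so if you go higher, add a low-voltage series and report it separately. Compare constructs at the same effective voltage (field times box height, times any charge-scaling factor). Aim for at least 25 crossings of the rarer ion, giving about 20% counting error, and take uncertainties from independent runs. Pilot first to see what is affordable: 1 pA is only about six monovalent or three divalent crossings per microsecond, so a highly selective pore may yield only a lower bound on the ratio.

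Simulated reversal potentials are better when you must match a measured permeability ratio and the channel conducts well. They require maintained ion gradients, usually in a double-membrane system, and are expensive because net current vanishes at the point of interest. Run four or five voltages bracketing the expected reversal and interpolate. Use the same GHK treatment and activity convention for both datasets, and correct the recordings for junction potentials.

Free-energy profiles are preferable when crossings are too rare to count, or when you want to locate the barrier a mutation changes. Umbrella windows about 1 Å apart, at 20 to 50 ns each, are a usual starting point. They are the least direct comparison with recordings, and single-ion profiles can mislead in multi-ion pores. A deep calcium well may indicate block as readily as selective permeation.

Whichever you choose, settle the divalent parameters first. Standard fixed-charge calcium tends to overbind carboxylates, which extra sampling cannot fix. Test a multisite or scaled-charge model against the measured single-channel conductance, accepting agreement within a factor of two or three, before committing the remaining allocation.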